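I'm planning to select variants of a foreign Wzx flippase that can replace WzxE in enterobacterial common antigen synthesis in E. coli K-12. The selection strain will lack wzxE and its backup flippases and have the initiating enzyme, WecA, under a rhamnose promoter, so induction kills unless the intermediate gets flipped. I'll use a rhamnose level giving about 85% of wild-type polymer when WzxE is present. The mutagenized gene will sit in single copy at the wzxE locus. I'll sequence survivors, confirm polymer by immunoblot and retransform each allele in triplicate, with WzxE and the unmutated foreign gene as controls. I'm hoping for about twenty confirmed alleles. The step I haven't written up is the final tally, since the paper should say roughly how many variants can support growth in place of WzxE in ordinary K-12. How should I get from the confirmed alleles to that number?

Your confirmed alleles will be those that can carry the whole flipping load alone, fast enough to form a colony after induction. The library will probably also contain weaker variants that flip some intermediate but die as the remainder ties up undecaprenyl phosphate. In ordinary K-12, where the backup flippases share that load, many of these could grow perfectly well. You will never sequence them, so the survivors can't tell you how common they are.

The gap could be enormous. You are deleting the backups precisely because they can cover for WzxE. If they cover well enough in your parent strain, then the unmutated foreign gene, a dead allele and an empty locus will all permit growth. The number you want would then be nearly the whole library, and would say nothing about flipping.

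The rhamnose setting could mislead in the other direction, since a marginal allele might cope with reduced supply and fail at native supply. Does 85% of wild-type polymer make that unlikely? The figure describes finished product in cells with an efficient flippase. If a later step limits output, native WecA could supply much more intermediate than the blot suggests. Weak gains are also usually easier to obtain than strong ones, so many survivors may barely keep pace, and even a small increase could steadily trap their lipid carrier. Retransforming at the same rhamnose level would never reveal this. There is a real risk that most of your twenty will fail at native supply.

I would therefore test every confirmed allele with wecA under its own promoter, leaving the backups deleted so that they cannot mask the result. Build each strain with a removable copy of wzxE, then remove it and compare plating efficiency and colony size with your two controls.

Report how many alleles passed the selection and, separately, how many supported growth at native WecA expression. The second number is your tally, stated as a count among recovered variants in K-12 lacking the backups.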